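A fluorescent NF-κB reporter is meant to reveal inflammatory signalling by lighting up active cells. Among mouse blood stem cells, however, the lit percentage can fall with age as signalling climbs, possibly in part because activated cells stop being stem cells. A process that hastens the disappearance of its own evidence can read backwards.

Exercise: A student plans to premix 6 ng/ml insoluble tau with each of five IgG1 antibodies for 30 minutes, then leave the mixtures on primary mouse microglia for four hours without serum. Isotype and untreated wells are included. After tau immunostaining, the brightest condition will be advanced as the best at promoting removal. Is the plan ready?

Solution: Here the evidence is intracellular tau. Just as activation may push stem cells out of view, an antibody that engages Fcγ receptors probably speeds tau towards destruction. The student could reject a candidate for working well.

The scoring must change first. Such antibodies can leave only 30–70% of control staining, whereas complexes unable to engage the receptors still accumulate, reaching about twice control.

Rank by the fractional fall in tau spot area per viable cell relative to isotype, across doses and three preparations. Because blocked entry or masking could also dim cells, retest hits with anti-CD16/CD32, up to 3 µg/ml from 1.5 hours beforehand, and look for a rebound.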